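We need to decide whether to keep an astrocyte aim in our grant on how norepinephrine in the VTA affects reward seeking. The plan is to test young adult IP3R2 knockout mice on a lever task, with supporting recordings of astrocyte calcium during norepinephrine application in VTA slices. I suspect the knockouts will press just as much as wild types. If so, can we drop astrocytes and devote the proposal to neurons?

Normal pressing would not justify that, because the knockout may leave enough astrocyte signaling to support the behavior. In young adult VTA slices, bath norepinephrine can recruit most knockout somata, producing a prolonged rise that reaches about a third of the height of wild-type oscillations.

Do the imaging first. Findings are mixed across labs, so establish a wild-type response in your hands. Without one, silent knockouts tell you nothing, and you should turn to hippocampal slices for a positive control.

Next, give littermates of both genotypes 10 μM norepinephrine in 1 μM TTX. Reference every trace to its pre-drug fluorescence, and compare responders' peak, area and shape over the first minute. Merely counting them would conceal most of the difference. You would also need to check natural release before assuming that the slice figures hold during your task.

For the behavioral question, the first thing I would try after that is astrocyte-specific α1 receptor knockdown in the VTA. Keep the aim, and propose that experiment in it.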